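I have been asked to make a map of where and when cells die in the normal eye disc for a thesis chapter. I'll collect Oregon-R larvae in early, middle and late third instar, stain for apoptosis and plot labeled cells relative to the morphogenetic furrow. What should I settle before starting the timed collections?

I need to try cleaved Dcp-1 beside cleaved Caspase-3 at each age. A map drawn from Caspase-3 alone could omit a whole band of death just anterior to the furrow, and successful staining of induced death wouldn't warn me. Evidence that Dcp-1 does better is thin and unmeasured. The band also appears in some laboratories and hardly at all in others, so I can't assume it at any of my time points.

Siblings will go into separate tubes, with Dcp-1 at 1:200 or Caspase-3 at 1:500, alongside induced-death controls. I'll make maximum projections, trace the anterior region and divide its positive area by its total area. Settings and threshold will stay fixed once I know they capture visible signal and respond to induced death there.

Before drawing a band, I'll check that optix-GAL4 with reaper/hid/grim RNAi almost eliminates it compared with driver-only discs.

I'll map confirmed Dcp-1 signal, and where only the positive controls stain, I'll write that these markers detected little apoptosis at that age.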